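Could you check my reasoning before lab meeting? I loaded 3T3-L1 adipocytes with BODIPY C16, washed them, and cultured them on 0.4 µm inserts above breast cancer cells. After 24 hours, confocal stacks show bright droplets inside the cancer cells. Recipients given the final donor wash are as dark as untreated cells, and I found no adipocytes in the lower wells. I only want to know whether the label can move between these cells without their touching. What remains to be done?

You can conclude that contact is unnecessary and move on to quantification.

Inserts cause trouble when a weak or absent signal is taken to mean that cells must touch. Their pores may hold back large vesicles or released lipid droplets, so a dark lower well needs comparison with unfiltered conditioned medium. Your recipients, however, are bright. Holding carriers back can only reduce transfer, so it cannot explain your positive result. Adipocytes release abundant fatty acids, which readily cross these pores on albumin.

Your controls also address the usual alternatives. The wash argues against leftover dye, the stacks place the label inside the cells, and the donors stayed in their compartment.

Outline the recipients in images taken at identical settings, subtract the mean intensity of untreated cells, and average within each well. Summarize across independent cultures, and show the wash control alongside a confocal section. Report that adipocyte-derived label reaches the cancer cells without contact, leaving the carrier unnamed. That claim needs no additional transfer format.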